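A stained biofilm well has a purple ring at the liquid surface and a purple film on the bottom. Oxygen-free respiration can thicken mainly the film, but an empty plasmid can enlarge the ring until that response is lost in the combined stain. Altering one part of a total can make another seem unresponsive.

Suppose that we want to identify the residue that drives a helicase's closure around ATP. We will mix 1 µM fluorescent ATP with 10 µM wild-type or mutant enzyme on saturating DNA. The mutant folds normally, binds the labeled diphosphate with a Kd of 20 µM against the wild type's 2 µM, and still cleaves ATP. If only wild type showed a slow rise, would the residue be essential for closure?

The comparison rests on a composite signal, which can flatten because any of its contributions changes.

- Combined stain corresponds to total fluorescence.
- The bottom film corresponds to brightening on closure.
- The ring corresponds to dimming on product release.
- The plasmid corresponds to the mutation, which enlarges the unwanted contribution.

Product retention falls from 83% to 33%, so the mutant might close normally and have its rise cancelled. We could credit the residue with the wrong job. The match has a limit: a ring can be viewed separately, whereas release can follow closure at the same observed rate.

Repeat with an analog whose diphosphate Kd is well below the attainable concentration of both proteins, using [E]/([E] + Kd) to confirm high, similar retention. Where a slow rise shares its rate with cleavage, use ATPγS with the same label to order them, first checking that neither protein appreciably hydrolyzes it during the trace. A slow rise in the mutant would then support pre-cleavage closure without that residue.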